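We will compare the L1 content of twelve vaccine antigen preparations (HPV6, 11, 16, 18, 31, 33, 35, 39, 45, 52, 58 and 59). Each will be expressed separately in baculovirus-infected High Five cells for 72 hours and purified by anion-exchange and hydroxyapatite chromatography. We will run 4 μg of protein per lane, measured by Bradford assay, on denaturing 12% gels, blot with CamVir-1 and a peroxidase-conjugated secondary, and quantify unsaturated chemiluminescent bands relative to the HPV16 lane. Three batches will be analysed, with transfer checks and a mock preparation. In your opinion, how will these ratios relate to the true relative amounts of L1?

Band intensity depends on both the amount of L1 on the membrane and how well the antibody binds it. CamVir-1 was raised against HPV16 L1 and recognises a short linear epitope. That region is only partly conserved among types, and denaturation exposes it without removing sequence differences. A fair comparison would need binding to agree within perhaps 20%, whereas one substitution in a short epitope can weaken binding tenfold or abolish it. Across twelve types from several papillomavirus species, equal recognition is very unlikely.

Unequal transfer is a smaller concern, because these proteins are all roughly 55 kDa and transfer is being checked. Neither that check, the mock nor unsaturated exposures will reveal an affinity bias, which will repeat in every batch.

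The ratios will therefore not reliably track true L1 content. Types retaining the epitope may read about right, while divergent types will be underestimated, some perhaps appearing nearly blank despite abundant L1. Content is better measured by Coomassie densitometry against a protein standard, with band identity confirmed by mass spectrometry. The blot can confirm identity for reactive types, but becomes quantitative only with an independently quantified standard curve for each type.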